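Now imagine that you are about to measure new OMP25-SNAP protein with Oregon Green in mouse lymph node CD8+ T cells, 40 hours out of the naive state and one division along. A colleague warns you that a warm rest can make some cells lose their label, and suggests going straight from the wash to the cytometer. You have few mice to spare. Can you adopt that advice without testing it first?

Essentially all these cells label, but two hours or more at 37°C lets autophagy erase the signal in a subset, which then appears to make nothing. So yes, read immediately. That works for detecting synthesis, although it is not established as more accurate than a 30-minute washout.

You do need one check within your first run. Stained cells must clearly outshine tag-negative and freshly blocked controls, and otherwise you should try additional washes or less dye. Treat rewarming as a chase, with and without bafilomycin A, and take synthesis from your first clean measurement.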